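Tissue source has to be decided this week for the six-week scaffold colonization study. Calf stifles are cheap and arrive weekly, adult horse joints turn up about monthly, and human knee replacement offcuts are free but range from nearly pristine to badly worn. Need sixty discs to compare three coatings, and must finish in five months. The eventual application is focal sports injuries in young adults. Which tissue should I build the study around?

Build it around adult horse. Mature equine cartilage is a good match for young adult human knees in thickness and limited repair capacity, and one pair of stifles should supply well over twenty discs.

1. Use three or four horses, ideally aged about three to ten, with smooth, undamaged surfaces. Four horses giving five discs per coating makes your sixty.
2. Punch 6 to 8 mm discs from a consistent site, such as the trochlea, within 24 hours of death. Trim from the deep side to equal thickness, cut 3 to 4 mm defects and take spares, fixing a few fresh as a baseline.
3. Randomize all three coatings within each horse, and treat the animal as the biological replicate.
4. Start the last cultures by the end of month three, leaving six weeks for culture and about two for final histology. Process earlier batches as you go. Even smooth surfaces can erode in culture and release cells, which could flatter a coating. This may not hold in your tissue, so check by scoring surface erosion alongside scaffold cells in each section.

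Order calf now to practice cutting and press-fitting. It is also your fallback if no suitable horse has arrived by week six, although its abundant, active cells will probably overstate colonization.

Human offcuts are best for a small confirmation alongside the main study, because even pristine-looking areas come from older, arthritic joints. They would be my first choice only if osteoarthritis were the target.

Before committing, ask the horse supplier about typical ages and whether two animals could come in one delivery.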